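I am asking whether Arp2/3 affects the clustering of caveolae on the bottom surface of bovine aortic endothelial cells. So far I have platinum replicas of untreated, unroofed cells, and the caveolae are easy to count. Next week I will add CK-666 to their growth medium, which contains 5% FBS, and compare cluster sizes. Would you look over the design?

Lower the serum first, because at 5% abundant branched actin survives CK-666 and could hide an effect. Hold cells in 0.1% FBS for about 18 hours, then apply 200 µM drug for 4 hours, still in 0.1%. Compare them with equally starved DMSO controls, since starvation might itself alter caveolae. This regimen comes from clathrin work, so check that your cells tolerate it, and score the fraction of caveolae touching branched networks in each group's replicas. Unchanged clustering is informative only if controls keep those networks and treated cells largely lose them.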